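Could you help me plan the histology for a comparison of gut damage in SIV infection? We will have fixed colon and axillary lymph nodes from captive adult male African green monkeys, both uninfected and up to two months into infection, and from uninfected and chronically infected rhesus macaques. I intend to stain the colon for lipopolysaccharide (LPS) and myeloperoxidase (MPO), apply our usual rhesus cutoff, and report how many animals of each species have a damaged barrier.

Your cutoff could classify healthy green monkeys as damaged. In at least one captive population of adult males, uninfected colon carries as much LPS and MPO staining as that of some chronically infected rhesus, although the epithelium is largely continuous and the axillary nodes are almost clean. I would proceed as follows.

1. Give each species its own baseline, which matters more than anything else here. Measure percent positive area for each stain in the lamina propria, average 9–12 random fields at 200× per animal, and compare infected with uninfected animals of that species.
2. Stain for claudin-3. In 3–4 stitched composites at 100× per animal, divide the epithelial length lacking stain by the total epithelial length and multiply by 100.
3. Stain colon and axillary node for LPS-core and E. coli. Expect E. coli to be sparse in green monkeys and abundant in chronically infected rhesus, a contrast better established in nodes. Only some infected rhesus have high node LPS, so a clean node cannot clear an animal.
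4. If you still need one cutoff, first stain archived uninfected colon from both species beside known damaged colon for LPS and MPO. Use one batch, negative controls, identical imaging and blinded scoring. A common cutoff may work if both baselines are similarly low and well below the damaged tissue. Otherwise, keep them separate.

Over your two months, expect green monkey colonic LPS to stay high with no detectable increase in breaks or node LPS. MPO rises only briefly in the first week, so examine those samples separately. These measurements describe structure and spread rather than permeability, and the baseline comparison will miss any leak that predates infection.

For your report, replace the rhesus cutoff with a judgment that weighs change from baseline, breaks and spread together, without insisting that all three be abnormal.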